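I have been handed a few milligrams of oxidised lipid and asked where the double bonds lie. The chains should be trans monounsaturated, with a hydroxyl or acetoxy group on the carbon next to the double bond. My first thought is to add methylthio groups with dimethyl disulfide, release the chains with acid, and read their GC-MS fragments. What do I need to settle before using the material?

Some trans allylic acetates yield mostly two isomeric mono(methylthio) thioethers, which define a three-carbon allylic unit without showing where its double bond began. If I read them as ordinary adducts, I might report two chains where I have one. Keeping the alcohols free is no dependable escape. The normal adduct does form from at least one such alcohol, but acetonitrile/HCl destroys it.

So I need the oxygen position independently. Once I know which end of the unit carries oxygen, the remaining two carbons must hold the double bond.

I will acetylate 1.4 mg overnight, reduce any enones with NaBH4 and cerium chloride, and work it up. Then it gets 0.1 mL dimethyl disulfide and 0.025 mL ethereal iodine (60 mg/mL) at room temperature. I must allow four days before the thiosulfate quench, since one would achieve little.

Another 3.0 mg gets 10 hours of room-temperature hydrogenation over Adams' catalyst in ethanol. After hydrolysing, acetylating and methylating both portions, I can place the oxygen from the saturated keto and acetoxy chains. I will divide the sample today, before adding any reagent.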